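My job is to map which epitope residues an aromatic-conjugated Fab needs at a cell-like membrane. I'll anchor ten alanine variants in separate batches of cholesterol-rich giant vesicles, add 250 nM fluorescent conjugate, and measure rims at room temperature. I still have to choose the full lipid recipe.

I'm counting on the mounting material staying dark when recognition fails. But an abundant material can gather a probe through sheer numbers of weak contacts. Microbes embedded in agarose before fluorescent labelling get lost in background, possibly because the gel keeps dye.

If my membrane keeps conjugate, a ruined epitope will still glow, and I'll call an essential residue dispensable. These Fabs can indeed bind bare vesicles without peptide, aided by cholesterol, even when antigen-negative cells stay dark, probably because of their sugar coat.

I'll imitate that coat with about 3 mol% DSPE-PEG2000 in 2:2:1 POPC, cholesterol and sphingomyelin. First I'll try 0–5 mol% without peptide, scoring twenty vesicles each, and find the lowest level where conjugate matches unmodified Fab. The intact epitope and all ten variants will then go into that mixture.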